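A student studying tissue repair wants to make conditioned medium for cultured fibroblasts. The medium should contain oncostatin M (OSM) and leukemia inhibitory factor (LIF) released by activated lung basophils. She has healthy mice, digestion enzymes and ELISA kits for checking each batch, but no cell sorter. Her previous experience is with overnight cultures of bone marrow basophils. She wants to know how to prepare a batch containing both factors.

**1. Trigger the cells through FcεRIα, using MAR-1 at 1 µg/mL. Why does this choice matter most?**

MAR-1 induces IL-4, OSM and LIF in unsorted lung digests, even from naive mice, without IL-3 priming or IgE loading. The anti-CD200R3 antibody Ba13 is tempting because it activates other basophil preparations and lung basophils carry the transcript. At the same dose, however, it may give her nothing above control medium. The reason is unknown.

**2. How should she make a batch?**

She should perfuse and mince the lungs, then digest them for 45 minutes at 37°C in supplemented DMEM containing 1.6 mg/mL collagenase IV and 100 µg/mL DNase I. At 30 minutes, she passes the tissue through an 18-gauge needle. After digestion, she filters at 70 µm, lyses red cells and seeds a 96-well plate with one million cells per well in about 200 µL of DMEM with serum. Wells receive MAR-1, its isotype or nothing.

She collects the medium at 3 hours. Waiting 24 hours would retain IL-4 and OSM, but the rise in LIF would be gone and spontaneous release would be higher.

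**3. What should she verify before using it?**

Her ELISAs should show IL-4 above isotype, indicating activation, along with increased OSM and LIF. She should also check by flow cytometry for other FcεRIα-positive cells, especially c-Kit-positive mast cells. Neutrophils express OSM transcripts and MAR-1 binds some Fcγ receptors, so calling the factors basophil-derived requires depletion or purification.

Finally, the evidence for this antibody choice is narrow, and laboratories do not all agree. A small batch comparing MAR-1 with Ba13 will show whether it holds for her cells before she scales up.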